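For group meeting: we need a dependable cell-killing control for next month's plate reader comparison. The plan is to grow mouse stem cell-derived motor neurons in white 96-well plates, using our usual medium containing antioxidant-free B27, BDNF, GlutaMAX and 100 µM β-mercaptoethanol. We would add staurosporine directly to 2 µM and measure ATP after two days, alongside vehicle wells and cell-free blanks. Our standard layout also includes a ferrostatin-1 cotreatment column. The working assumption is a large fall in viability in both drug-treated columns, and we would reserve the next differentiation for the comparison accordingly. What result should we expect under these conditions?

The first thing to consider is whether anything in this medium could protect the neurons. β-mercaptoethanol stands out because it helps cells acquire cysteine independently of the cystine/glutamate antiporter, which could undermine a killing control such as erastin. Staurosporine, however, inhibits kinases broadly and triggers mitochondrial apoptosis without needing cystine starvation, so that bypass should matter little. BDNF supports survival, but it signals through kinases, including its own Trk receptor, that staurosporine inhibits. At 2 µM for two days, I doubt either supplement would offer much protection.

Next is the ferrostatin column. Leaving antioxidants out of B27 can make neurons more vulnerable to lipid peroxidation, so ferrostatin might improve baseline health or remove a small oxidative component of the death. It doesn't block apoptosis, though, and cells spared that oxidative damage should still die from the staurosporine.

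Could the readout hide the killing? ATP can persist early in apoptosis, but by 48 hours it should have collapsed in affected cells. Any surviving glia or progenitors might leave a residual signal, although they are generally susceptible at this dose too. Adding the drug directly avoids washing away loosely attached neurons, while your vehicle wells and blanks already account for solvent effects and medium background.

You should therefore see a large fall in ATP relative to vehicle in both staurosporine columns, with little or no rescue by ferrostatin-1. I am quite confident of that, and would reserve the next differentiation and go ahead as planned.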